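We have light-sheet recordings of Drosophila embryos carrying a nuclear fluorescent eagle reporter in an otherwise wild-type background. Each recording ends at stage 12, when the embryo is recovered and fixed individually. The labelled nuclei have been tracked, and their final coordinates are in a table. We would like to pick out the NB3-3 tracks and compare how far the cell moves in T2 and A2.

A track arises whenever a nucleus makes enough reporter, whatever its identity. By stage 12, four neuroblasts express Eagle in an abdominal hemisegment, counting the NB6-4 glioblast, but five do so thoracically. The addition, proposed to be NB3-4, sits where abdominal coordinates predict NB3-3. Nearest-position matching therefore pairs different cells. Since the addition expresses Msh and NB3-3 does not, stain the recovered embryos for Msh, register them to their last frames, and follow its Msh-negative lateral neighbour backwards. Detection rates are unestablished, so check manually how often your recordings resolve all five.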